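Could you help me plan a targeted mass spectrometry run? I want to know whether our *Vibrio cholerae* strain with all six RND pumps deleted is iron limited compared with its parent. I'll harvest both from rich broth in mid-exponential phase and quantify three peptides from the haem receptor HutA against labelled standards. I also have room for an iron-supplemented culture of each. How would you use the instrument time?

Spend it on more proteins, because three HutA peptides still report on one gene. Under your conditions, the envelope stress regulator CpxR raises *hutA* expression while other Fur targets show no clear change. The Cpx activation requires synthesis of vibriobactin, which perhaps takes iron from respiratory proteins when retained. Supplemented cultures won't resolve your question, as 500 µM iron turns Cpx off and should lower HutA under either regulator.

Add peptides for IrgA, TonB1 and VibF, and follow *cpxP* by qPCR. Use transcripts for any protein too scarce to quantify. Replace the iron samples with dipyridyl controls, starting at about 130 µM for an hour, and confirm that each marker responds. Proteins may need longer to accumulate. Then quantify anything elevated in the parent, the efflux mutant and a *cpxR* deletion of each.

If several Fur targets climb together, follow up iron limitation. If only HutA climbs, its increase needs *cpxR*, and the rest respond to chelator, report Cpx-dependent expression and judge iron status from the other three.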